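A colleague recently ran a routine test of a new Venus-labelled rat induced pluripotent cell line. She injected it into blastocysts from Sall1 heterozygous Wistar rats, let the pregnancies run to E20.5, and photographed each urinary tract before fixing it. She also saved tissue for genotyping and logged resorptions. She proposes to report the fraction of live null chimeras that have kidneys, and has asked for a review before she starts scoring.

The donor cells and the host embryos are both rat, and that makes her late collection appropriate. Timing becomes a trap when rat cells are placed in mouse embryos. They colonise mouse kidneys poorly, so rescue calls for something like 30–40% rat cells in the tail, a load that appears incompatible with survival past E14.5. A late harvest then contains only the embryos with too few donor cells, and the remedy is to collect at E13.5 and continue development in organ culture. Her same-species chimeras do not face that conflict. She can score the material she has in the ordinary way.

First, she should establish each host's genotype with an assay that accounts for the donor's wild-type Sall1 alleles. Otherwise a null carrying donor cells could be mistaken for a heterozygote.

Second, she should identify the chimeras by Venus fluorescence and list those that were alive at collection.

Third, she should score zero, one or two kidneys in every fetus, preferably without knowing its genotype. Non-null littermates provide the reference for normal size, and any nulls without donor cells show the uncorrected defect.

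Fourth, she should section the kidneys and stain for Venus alongside nephron markers such as WT1 and LTL. Sall1 loss leaves the nephron progenitor niche vacant, so rescued nephrons should be donor-derived. Host cells in the collecting ducts, vessels and stroma are expected.

Finally, she should divide the number of live null chimeras with at least one kidney by the total number of live null chimeras. Both counts belong in the report, together with the collection stage and her resorption log.

Her proposed analysis is sound, and there is no reason to repeat the injections for an earlier harvest. The conclusion should be worded as kidney formation at E20.5, since fixed tissue cannot show how the organs would work after birth.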